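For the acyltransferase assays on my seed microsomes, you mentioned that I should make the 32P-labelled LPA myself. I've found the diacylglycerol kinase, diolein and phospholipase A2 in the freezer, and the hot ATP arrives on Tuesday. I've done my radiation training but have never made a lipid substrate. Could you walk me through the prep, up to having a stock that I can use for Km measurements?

Make labelled PA, digest it, then add unlabelled LPA. Check that your diolein is the 1,2 isomer, rehearse unlabelled before Tuesday, and work behind acrylic.

- Disperse 100 nmol of dried diolein in 20 µL of 7.5% octylglucoside/5 mM cardiolipin.
- Incubate for an hour at 25 °C in 100 µL containing kinase, 50 mM imidazole (pH 6.6), 12.5 mM magnesium chloride, 2 mM DTT and 0.1 mM ATP (100 µCi).
- Extract by acidified Bligh and Dyer, and dry the lower phase.
- Digest with about 50 units of PLA2 in Tris (pH 8.5), 5 mM calcium and 0.1% Triton for two hours at 37 °C.
- Extract into acidified butanol and run TLC in chloroform/methanol/acetic acid/water (50:30:8:4). Locate LPA by autoradiography beside a standard, scrape and re-extract.
- Dry and resuspend in buffered 1 mM oleoyl LPA, which effectively sets the concentration. Count for specific activity, freeze, and correct for decay (half-life 14.3 days).

Bee venom PLA2 may carry phosphatase that turns some LPA into unlabelled monoolein, which the TLC step removes. If your yield is low and counts stay aqueous after another butanol extraction, shorten the digest or use less enzyme.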